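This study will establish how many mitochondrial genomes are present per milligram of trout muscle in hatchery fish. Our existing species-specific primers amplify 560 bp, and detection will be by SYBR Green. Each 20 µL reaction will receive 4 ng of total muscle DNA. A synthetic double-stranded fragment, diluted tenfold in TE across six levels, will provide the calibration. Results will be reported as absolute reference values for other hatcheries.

Calibrators will contain almost no DNA, which can depress long-amplicon efficiency and exaggerate muscle copy numbers without spoiling the calibration line. We will therefore supplement the common master mix with 0.05 ng/µL final pUC19, verified to lack primer sites.

Acceptance will depend on calibrators and muscle showing matching single-well efficiencies. Using LinRegPCR on uncorrected fluorescence, we will estimate baselines, regress log10 signal on cycle for four to six exponential cycles, and compute percent efficiency as 100 × (10^slope − 1). Because the evidence comes from microbial and soil DNA, an initial plate will also include unsupplemented reactions.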